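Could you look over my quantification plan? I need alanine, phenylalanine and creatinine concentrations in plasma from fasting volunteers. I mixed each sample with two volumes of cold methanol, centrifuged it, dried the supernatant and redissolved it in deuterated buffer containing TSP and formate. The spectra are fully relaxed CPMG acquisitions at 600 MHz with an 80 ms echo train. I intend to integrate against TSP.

Your plan is sound. CPMG underestimates metabolites when protein in the tube binds them, as in intact plasma, where the accompanying peak broadening can be used to estimate the loss. Your methanol step removed the protein before acquisition, so no linewidth correction is called for, and TSP is a suitable reference.

Divide each metabolite's area by its proton count, divide that by TSP's area per proton (it has nine), and multiply by the TSP concentration. Then scale to the original plasma volume, make your usual extraction recovery checks and report those values.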